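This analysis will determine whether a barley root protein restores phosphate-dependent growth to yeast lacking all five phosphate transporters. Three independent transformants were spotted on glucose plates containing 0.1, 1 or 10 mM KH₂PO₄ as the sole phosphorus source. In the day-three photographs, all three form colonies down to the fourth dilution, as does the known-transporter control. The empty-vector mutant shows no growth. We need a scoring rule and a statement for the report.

The barley transformants already grow clearly on inorganic phosphate alone, so the existing plates will be scored as they stand. Matched plates with 1 mM glycerol-3-phosphate matter when a candidate fails, because it may be too weak to meet the cell's whole phosphorus demand. This protein meets that demand and needs no supplement. For each transformant and concentration, we will record the last dilution showing growth beside the same plate's controls. We will report complementation in yeast, leaving direct proof of transport to radiolabeled uptake and native function to experiments in barley.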